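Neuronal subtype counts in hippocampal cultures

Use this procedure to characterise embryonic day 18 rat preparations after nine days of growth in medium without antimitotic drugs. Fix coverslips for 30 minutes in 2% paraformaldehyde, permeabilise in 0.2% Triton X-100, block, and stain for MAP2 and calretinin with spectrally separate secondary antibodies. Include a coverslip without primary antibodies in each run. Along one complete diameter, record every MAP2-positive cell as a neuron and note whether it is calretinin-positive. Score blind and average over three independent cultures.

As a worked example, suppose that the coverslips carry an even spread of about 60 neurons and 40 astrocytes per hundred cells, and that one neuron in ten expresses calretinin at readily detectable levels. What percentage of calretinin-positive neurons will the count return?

The result depends on which cells enter the denominator and whether calretinin-positive neurons are detected as reliably as the rest. Without antimitotics, astrocytes become numerous, but the procedure counts only MAP2-positive cells. Of every hundred cells crossed, about 60 are therefore recorded, and about six of those express calretinin.

One possible concern is that astrocytes, which can show weak MAP2 staining, might be scored as neurons. Including all 40 would lower the result to 6%, and even a fall to 9% would require about one astrocyte in six to be misclassified. By nine days, however, neurons have bright MAP2-positive cell bodies and dendrites that are readily distinguished from flat, faint glia, so error on that scale is unlikely.

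A second concern is loss of calretinin, a soluble protein, during permeabilisation. Thirty minutes in 2% paraformaldehyde ordinarily crosslinks such proteins adequately in a monolayer, and Triton is added only afterwards. Since expression is readily detectable and cells are scored simply as positive or negative, modest extraction would not change the tally. Sampling along one diameter could also mislead, because it gives the centre more weight than the edge, but this matters only if the subtype proportion varies with position. The stated even spread removes that bias.

The count should therefore return about 10% calretinin-positive neurons, or six of every 60 MAP2-positive cells. The astrocytes enter neither the numerator nor the denominator, and no correction is needed.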